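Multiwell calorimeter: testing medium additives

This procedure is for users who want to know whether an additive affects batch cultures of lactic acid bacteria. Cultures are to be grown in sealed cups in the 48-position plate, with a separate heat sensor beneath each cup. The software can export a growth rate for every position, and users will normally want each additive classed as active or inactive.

1. Load vehicle controls and two doses spanning the working range, in triplicate from one inoculum. The replicates show how much cups differ by chance.
2. Add cell-free cups at each dose and subtract their signals, since additives can produce heat themselves.
3. Let the plate run until heat flow approaches baseline. The exported rate covers early growth only, and uranyl is known to spare that stage in one Lactococcus lactis strain while suppressing its second peak. For other additives and strains, this run is how you find out.
4. Integrate each trace and display heat flow against cumulative heat. This aligns cups by biomass formed and makes late differences easier to see.
5. Save the time traces, because the other display conceals lag.
6. Compare every peak with the controls. For identical or uniformly scaled curves, report rate and lag for those doses and that medium. For later changes exceeding both replicate scatter and what the initial slope predicts, class the additive as active and report each phase.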